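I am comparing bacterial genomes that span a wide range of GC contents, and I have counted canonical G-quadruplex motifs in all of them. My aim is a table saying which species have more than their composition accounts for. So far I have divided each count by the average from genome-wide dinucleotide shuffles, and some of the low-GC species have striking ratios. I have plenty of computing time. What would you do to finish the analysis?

I would first recalculate the expectation with local composition held fixed. In low-GC species, motifs often occupy G-rich neighborhoods at least a kilobase long, where chance alone makes them much likelier. Your shuffles average those neighborhoods away, so be prepared to lose most of your enriched species.

Divide every genome into adjacent 1-kb blocks, apply the dinucleotide shuffle within each, and join them in order. Search both strands of about 1,000 replicates just as you searched the original. Your p-value is (b + 1)/(n + 1), where b of the n replicates have at least the observed count. Tabulate raw counts and log2((observed + 0.5)/(replicate mean + 0.5)) for both nulls, letting the local one decide each call.

Because the best block size is unsettled, add a 200-bp run, though it may absorb true signal. You can also look for the neighborhoods directly. Leaving out the motifs, count runs of at least three guanines in 200-bp bins extending 1 kb outward. Densities above the genome average mean that your original ratios are unreliable.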